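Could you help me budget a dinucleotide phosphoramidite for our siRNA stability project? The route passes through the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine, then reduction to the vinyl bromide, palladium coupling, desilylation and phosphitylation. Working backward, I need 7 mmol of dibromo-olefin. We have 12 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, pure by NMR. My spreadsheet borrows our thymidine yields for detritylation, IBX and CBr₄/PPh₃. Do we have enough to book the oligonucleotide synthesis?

A budget based on thymidine would overstate your supply and could cost you the whole stock. With its uracil unprotected, the fluoro compound can yield very little olefin, leaving polar material that further heating does not convert. The cause is unconfirmed, but N3 benzoylation provides a workable route.

Put that step first, while the trityl still prevents 5′-esterification. Stir with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in room-temperature pyridine for 3–4 hours. After workup and detritylation, verify loss of the imide proton, then continue with IBX and CBr₄/PPh₃.

Budget on keeping about two thirds through benzoylation and detritylation, and just over half of that through oxidation and olefination. The starting amount is therefore the target divided by 0.35. Your 7 mmol requires 20 mmol, whereas your present stock would supply only about 4 mmol. Bring the stock to roughly 24 mmol to cover a pilot and some losses, and book once the pilot succeeds.

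Add 104 g/mol to each benzoylated intermediate in the spreadsheet. The group stays through all four later transformations and leaves in the final ammonia treatment, so no separate removal is needed.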